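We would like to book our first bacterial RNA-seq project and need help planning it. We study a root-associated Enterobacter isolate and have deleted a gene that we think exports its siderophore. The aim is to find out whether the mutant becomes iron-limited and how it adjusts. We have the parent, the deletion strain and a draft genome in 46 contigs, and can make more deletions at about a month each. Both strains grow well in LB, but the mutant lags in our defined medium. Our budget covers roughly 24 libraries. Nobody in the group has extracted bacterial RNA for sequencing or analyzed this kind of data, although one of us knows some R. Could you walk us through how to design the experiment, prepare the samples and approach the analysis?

I would use two strains, two iron levels and six independent cultures each, all in defined medium. Rescue by iron will not itself establish iron limitation, because iron also represses siderophore synthesis and so can relieve stress from trapped siderophore.

- Pilot the growth first, comparing your usual medium with about 20 to 50 µM added iron. Choose conditions where the mutant lags but still grows, and check supernatant siderophore with a CAS assay.
- Harvest at matched mid-exponential density, around OD600 0.3 to 0.4, with all four groups in every batch.
- Mix immediately with RNAprotect Bacteria, then use lysozyme, a column kit and DNase. Practice on spare cultures, aiming for 1 µg with RIN above 8.
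- Request bacterial rRNA depletion, stranded libraries and about 10 million reads each. Poly(A) selection will not work.
- Your draft genome is adequate. Annotate with Bakta, align with Bowtie2 and count with featureCounts. In DESeq2, inspect the PCA and model batch, strain, iron and the strain-by-iron interaction, using a 5% false discovery rate.

Look for a coordinated rise across several Fur-regulated siderophore and uptake operons, with reduced sodB and other iron-using genes. If only one or two uptake genes rise, alongside cpxP, suspect Cpx envelope stress from trapped siderophore. This can happen in Vibrio cholerae efflux mutants but is uncertain in Enterobacter, so check that pattern by deleting cpxR in both backgrounds.

Start a plasmid complementation now, along with a biosynthesis deletion in both backgrounds. If blocking synthesis relieves the lag, toxic accumulation is likely, and these strains can be followed up cheaply by qPCR.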